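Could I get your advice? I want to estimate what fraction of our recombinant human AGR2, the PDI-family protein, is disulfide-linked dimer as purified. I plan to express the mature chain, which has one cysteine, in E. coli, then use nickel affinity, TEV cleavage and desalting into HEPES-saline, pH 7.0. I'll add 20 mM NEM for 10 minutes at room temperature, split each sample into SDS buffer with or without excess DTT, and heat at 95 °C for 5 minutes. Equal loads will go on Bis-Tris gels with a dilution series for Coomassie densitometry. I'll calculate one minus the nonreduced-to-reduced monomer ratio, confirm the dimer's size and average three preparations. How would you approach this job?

With only one cysteine, each AGR2 chain can form just one disulfide, so my main question is whether that bond could form or break between the purified sample and the gel. The cysteine should be mostly reduced in the E. coli cytoplasm. It then meets air and traces of nickel, which favor oxidation, and perhaps reductant accompanying the TEV protease. That history could shift the dimer fraction considerably, but it is part of what you mean by "as purified."

The more dangerous moment is heating in SDS, when free thiols could oxidize or exchange. Your NEM arrives before that. At 20 mM and pH 7.0, it should cap an accessible cysteine well within ten minutes, and it remains present in the nonreduced tube to catch thiols exposed by unfolding. Could it consume the DTT in the other tube? It will consume some, but you specify an excess, so the dimer should still be reduced.

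AGR2 also dimerizes noncovalently, but hot SDS should separate those pairs and leave them correctly counted as monomer. The nonreduced monomer band therefore represents chains without a disulfide partner, while the reduced band represents all chains. One minus their ratio gives the fraction of chains in disulfide-linked species, without assuming that dimer and monomer stain equally. Linkage to a contaminant could inflate this, but your size check should reveal a substantial alternative product, and a single cysteine cannot build larger disulfide polymers. The dilution series covers staining saturation, although a fraction of only a few percent would be hard to resolve by subtraction.

I would go ahead as planned. I am fairly confident that the risk of creating or losing dimer during analysis is low, and I would read the result as the fraction of AGR2 chains in disulfide-linked dimers at the moment NEM was added.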